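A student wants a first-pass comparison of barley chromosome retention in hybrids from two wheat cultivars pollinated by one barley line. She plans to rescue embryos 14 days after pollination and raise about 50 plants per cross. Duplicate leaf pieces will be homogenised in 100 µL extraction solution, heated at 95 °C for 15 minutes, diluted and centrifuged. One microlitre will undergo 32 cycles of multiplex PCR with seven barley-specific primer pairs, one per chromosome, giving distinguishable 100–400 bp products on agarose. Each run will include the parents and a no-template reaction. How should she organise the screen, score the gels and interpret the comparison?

Wheat × barley embryos can lose barley chromosomes during early divisions, leaving plants with anything from all seven to none. Each primer pair reports whether its chromosome's marker is present in the sampled leaf, without measuring copy number.

She should label plants individually, sample at the same stage and mix both crosses within each run. A run is valid when barley gives seven bands and the wheat parents and water give none. She should score each band as present when both duplicates show it and absent when neither does. Disagreements need resampling, since they may reflect dropout or mosaic tissue. A wholly blank plant could be a wheat haploid or a failed extraction, so she should confirm that those extracts amplify with a wheat primer pair.

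She can then compare markers retained per plant with a rank test, and tabulate each chromosome's frequency with confidence intervals. Fifty plants per cross will reveal frequency differences of roughly 30 percentage points. Consistently higher counts would indicate that one cultivar gives better retention among recovered plants.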